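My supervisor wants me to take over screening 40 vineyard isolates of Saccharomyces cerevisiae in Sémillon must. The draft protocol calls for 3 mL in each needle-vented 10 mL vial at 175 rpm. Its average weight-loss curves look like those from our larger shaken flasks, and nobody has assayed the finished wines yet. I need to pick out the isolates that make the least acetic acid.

Those matching curves don't vouch for the chemistry. Shaking 3 mL can preserve mean CO2 release while pushing acetaldehyde and acetic acid way past wine levels. Merely topping up to 5 mL would tend to depress acetic acid instead, and the motion would still spread my replicates. I'll use 5 mL at rest, which has the best repeatability among tested setups.

Reports from other groups conflict, so I'll confirm it here with four isolates, six vials each per condition, comparing SD divided by mean within isolates and assaying both compounds.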